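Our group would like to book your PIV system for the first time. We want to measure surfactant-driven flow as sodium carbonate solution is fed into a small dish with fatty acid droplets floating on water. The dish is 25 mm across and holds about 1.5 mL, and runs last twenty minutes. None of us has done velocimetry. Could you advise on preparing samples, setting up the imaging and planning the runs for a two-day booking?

I'd spend the first day getting one reliable recording and the second on repeats and controls. Your liquid is only about 3 mm deep, so start by imaging the surface from above.

1. Bring clean glass dishes, fresh solutions, your pump and a clamp for the inlet. Avoid detergent, since traces suppress surface flows.
2. Try 10 to 20 µm polystyrene tracers, preferably fluorescent, washed three times to remove the supplier's surfactant. Check beforehand that your droplets behave normally with them. Hollow glass beads that float are an alternative if too few stay at the surface.
3. Frame the whole dish and photograph a ruler at surface height. LED lighting is usually enough for surface tracking. A laser sheet is better for a vertical section, but needs a flat-walled cell and safety training.
4. Start at 20 to 50 frames per second with exposures of a few milliseconds. Aim for about ten particles per 32 pixel analysis window, moving 5 to 8 pixels between frames, and adjust the timing to suit.
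5. Process a short clip before continuing, masking the droplets, inlet and wall. Twenty minutes can produce over 100 GB, so bring a large drive and consider ten-second bursts each minute if the flow changes slowly.
6. Allow 45 minutes per run, including cleaning, which gives eight to ten on day two. Record a baseline before each feed, and prioritise three repeats of your main condition.
7. Include droplets fed with water, and carbonate fed without droplets, at the same depth and feed rate. The latter matters because carbonate solution sinks and drives its own circulation, which can look surfactant-driven. Compare speeds as well as patterns, and score any droplet clustering separately, since it may need surfactant even if the circulation doesn't. If that control circulates, test for buoyancy by feeding sodium chloride solution of the same density.

Keep the feed small, since even 10 µL/min adds 13% to your volume and can shift the focus, and shield the dish from draughts.

Before booking, please send us your concentrations, feed rate and a phone video with a ruler in view, so we can estimate speeds and choose the lens.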